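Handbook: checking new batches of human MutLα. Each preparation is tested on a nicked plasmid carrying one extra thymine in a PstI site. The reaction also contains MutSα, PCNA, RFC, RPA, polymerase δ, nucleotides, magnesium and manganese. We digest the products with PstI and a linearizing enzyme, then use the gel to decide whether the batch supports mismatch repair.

Give every batch a control lacking only polymerase.

1. Keep MutSα and all other nicking components. PstI nicks the insertion-free strand, so a nearby MutLα nick opposite can release fragments without repair.
2. Calculate 100 × fragments / (fragments + full-length linear DNA). Subtract the control to approximate synthesis-dependent repair, recording both values.
3. Do not subtract a MutSα-free tube. It loses the nicks and may gain strand displacement, although that gain, known in yeast, is uncertain for human proteins.
4. Test mispair dependence with the human counterpart of yeast Msh2-Msh6(F337A), which is defective in mispair binding.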